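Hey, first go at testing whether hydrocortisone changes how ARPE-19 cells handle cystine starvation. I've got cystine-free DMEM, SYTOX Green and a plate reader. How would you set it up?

I'd compare cystine-free medium with the same medium plus 200 µM cystine, each with 0, 0.1 and 1 µM hydrocortisone at matched solvent. Use 10% dialyzed serum, since ordinary serum supplies cystine, and restore methionine and glutamine if your DMEM lacks them.

Seed about 5,000 cells per well in triplicate in a black, clear-bottom 96-well plate. Next day, start 24 hours of hydrocortisone, then rinse twice and add the test media with steroid and 100 nM SYTOX. Include cell-free blanks and starved wells with 1 µM ferrostatin-1 to check for ferroptosis.

Read at roughly 485/525 nm at 0, 8, 16, 24 and 48 hours. Compare steroid with vehicle at each time, since glucocorticoids can hasten early death yet protect later, though that may not hold in ARPE-19. Finally, add 0.1% Triton and reread to normalize each well to its maximum. If little dies, seed fewer cells and extend to 72 hours, because dense cultures resist starvation.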